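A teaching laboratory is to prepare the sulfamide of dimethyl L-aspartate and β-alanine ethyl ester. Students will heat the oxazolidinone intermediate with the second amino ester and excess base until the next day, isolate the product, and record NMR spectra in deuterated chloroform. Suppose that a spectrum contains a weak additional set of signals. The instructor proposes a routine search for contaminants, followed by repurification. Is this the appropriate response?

The routine response is correct. A different one is needed when two chiral amino esters are joined: aspartate–glutamate and glutamate–glutamate sulfamides made by this route can be diastereomer mixtures, and their extra signals should be compared with an epimer reference. However, β-alanine is achiral. The present product contains only the aspartate stereocentre, and inversion there, at whatever stage, produces an enantiomer. Enantiomers give identical spectra in an ordinary solvent, so the additional signals cannot belong to an epimer.

The sample is handled in the usual sequence.

1. Assign the main signals, and confirm that their integrals fit one aspartate unit and one β-alanine unit.
2. Check the remaining signals against tabulated shifts for water, reaction solvent and column solvents. Dry the sample further if solvent is present.
3. Compare what is left with spectra of both amino esters, the base and its salt, the intermediate and the released oxazolidinone. Use thin-layer chromatography or LC–MS to look for a separate component.
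4. Remove residual amines with a dilute acid wash, then chromatograph or recrystallize the product.
5. Record the spectrum again. Signals that weaken relative to the product belong to a contaminant that is being removed.
6. If a second set remains in a fixed proportion although the material is chromatographically uniform, record spectra at several temperatures. Reversible broadening or merging indicates exchanging forms such as rotamers, which need no purification.

Enantiomeric purity is a separate property. Where the exercise requires it, racemization is assessed by chiral HPLC, with racemic material used to show that the enantiomers separate.

Nothing about the extra signals calls for a diastereomer reference or a different synthesis. The class should retain the oxazolidinone procedure, identify and remove any contaminant, and carry the purified ester forward.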